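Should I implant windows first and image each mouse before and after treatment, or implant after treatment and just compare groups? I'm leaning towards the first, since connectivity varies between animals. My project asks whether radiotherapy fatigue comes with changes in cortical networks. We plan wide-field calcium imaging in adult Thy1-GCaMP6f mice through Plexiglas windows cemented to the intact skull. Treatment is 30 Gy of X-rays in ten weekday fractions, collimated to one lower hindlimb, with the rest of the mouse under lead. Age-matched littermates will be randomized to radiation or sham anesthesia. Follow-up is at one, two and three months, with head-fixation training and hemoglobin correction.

Connectivity differs between mice, so a baseline from each animal should help reveal a modest treatment effect. The price is that the window is present during irradiation and must last more than three months. Does either fact make an implant in a treated mouse different from one in a sham?

It could if the beam crossed the head, where plastic and cement might alter the surface dose and irradiated bone might change optically. But the field covers one lower hindlimb, and the head is under lead. The small scattered and transmitted dose gives little reason to expect damage to the Plexiglas or the skull beneath it.

Is a window at three months equivalent to the same window at baseline? Not entirely, since clarity can drift, and the mouse also ages and grows more familiar with the rig. That would undermine a simple before-and-after comparison. Here, however, randomized littermates pass through the same months and sessions, so the treatment effect is the difference in change between groups. Leaving the skull intact also avoids the bone regrowth that can obscure a craniotomy.

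Might the fluorescence mean different things in the two groups? A systemic response to radiation could alter blood volume or oxygenation, but the planned hemoglobin correction addresses that route. Ten rounds of anesthesia could have effects of their own, but the shams share them, and training limits the contribution of restraint stress.

What about treating surgery before and after radiation as equivalent? This is where a real asymmetry could arise. Implanting afterwards means operating on one group while it is responding to 30 Gy and on another that is healthy. Any difference in recovery could then resemble a network effect, particularly at the one-month session. Slightly younger windows would hardly compensate for that risk and the loss of the baseline.

Implant first, record baselines after the usual recovery and training, and compare the changes in irradiated and sham mice at one, two and three months, as you were inclined to do.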